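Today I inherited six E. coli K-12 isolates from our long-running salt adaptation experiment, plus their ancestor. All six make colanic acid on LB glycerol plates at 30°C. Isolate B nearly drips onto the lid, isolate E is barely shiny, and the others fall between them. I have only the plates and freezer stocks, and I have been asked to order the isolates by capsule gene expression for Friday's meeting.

I am tempted to put B first, but what am I actually seeing? That slime may mostly be polymer the cells have let go. E could be transcribing much more and keeping its product attached. It could also just be weak, since the idea that high activation causes anchoring is unproven. For now, my slide will describe the colonies and say that the expression order is unknown.

To get an order, I need RT-qPCR for *wza*, backed by *rprA*, normalized to 16S rRNA and then the ancestor. I'll use LB glycerol broth at 30°C and take both growing and stationary samples.

The harvest worries me too, because cells with attached capsule may not sediment. I'll first give 1 ml a 10-minute spin at 3,300 × g and calculate mid-depth turbidity over starting turbidity. If any tube stays cloudy, I'll extract from unspun culture for every isolate.

Afterward, comparing cell-free fucose with whole-culture fucose will tell me whether B really sheds a larger share, at least in broth.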